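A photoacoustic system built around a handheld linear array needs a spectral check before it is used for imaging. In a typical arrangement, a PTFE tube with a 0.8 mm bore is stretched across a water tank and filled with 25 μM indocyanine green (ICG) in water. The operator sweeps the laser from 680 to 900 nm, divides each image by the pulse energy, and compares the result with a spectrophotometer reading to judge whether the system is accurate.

This comparison tests the container as well as the instrument. Aqueous ICG adsorbs to PTFE and apparently aggregates there. Expect a ring-shaped image, a peak near 800 nm instead of 780 nm, and two bands of more nearly equal height. Dividing by pulse energy cannot undo a change in the dye.

Mount identical tubes of copper sulfate, nickel sulfate and water beside the dye, under comparable illumination. Match the salts' peak absorbances to the dye's, and record all three cuvette spectra. Examine the cross-sections first. A hollow dye image beside filled sulfate images indicates adsorption. If every absorber looks hollow, suspect bandwidth or reconstruction.

Average over each whole tube, wall included, and subtract the background to obtain S(λ). With A denoting cuvette absorbance, calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ). If calibrated nickel reproduces its cuvette spectrum while ICG does not, investigate the dye and tube, and leave the wavelength axis alone.

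The size of the shift rests on limited evidence, so measure it in your own arrangement.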